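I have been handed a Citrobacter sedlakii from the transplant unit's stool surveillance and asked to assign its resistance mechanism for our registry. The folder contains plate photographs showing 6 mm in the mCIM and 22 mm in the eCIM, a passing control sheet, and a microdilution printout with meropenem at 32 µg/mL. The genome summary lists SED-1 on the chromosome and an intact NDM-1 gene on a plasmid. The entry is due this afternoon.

A hasty entry could wrongly label this a false positive on the strength of the species name. I know why that is tempting. When SED-1 is the only β-lactamase present, this class A serine enzyme can apparently destroy the disk's meropenem at the assay's very high cell density. EDTA may hold back the susceptible cells and so imitate inhibition of a metal-dependent enzyme. The evidence for that is thin, but it would justify an imipenem-relebactam comparison or sequencing in an unexplained isolate.

Is this one unexplained? It is not, because sequencing has already found NDM-1, and the meropenem MIC shows resistance at an ordinary inoculum. This species can acquire a real metallo-β-lactamase, and having SED-1 alongside it takes nothing away from that finding.

So I can use the standard reading. The 6 mm zone is positive, and EDTA adds 16 mm where 5 mm would suffice. I will register an NDM-1 metallo-β-lactamase producer, list SED-1 as its resident enzyme, and confirm that the unit is continuing precautions. I see no reason to order anything more.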